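How far can the word "specific" be trusted? An antibody against doubly phosphorylated myosin light chain behaves well on native samples, yet on blots also detects a mutant bearing one phosphate. It probably binds mainly that phosphate, which seldom occurs alone in nature.

Similarly, a genetic switch used to target glial cells on the fly brain's surface also operates in deeper glia in young larvae, so effects may be assigned to the wrong cells. Both labels promise more than was tested.

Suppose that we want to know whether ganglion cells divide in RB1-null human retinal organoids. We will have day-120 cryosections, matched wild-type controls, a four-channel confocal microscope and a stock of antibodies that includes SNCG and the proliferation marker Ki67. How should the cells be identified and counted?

Here too, a label earned in normal material is entering a mutant, where other cells may share it. The counterparts of the deeper glia are proliferating cone precursors, which stain for SNCG. Ganglion cells can therefore appear to expand and divide although single-cell profiles show their share shrinking.

Give the four channels to nuclei, Ki67, SNCG and a cone marker. A second ganglion marker may also be shared, and an adjacent section cannot identify the same cell. Try RXRγ, but if it labels control ganglion cells, use CRX or OTX2 after confirming tumor labeling. Score through z-stacks, tally cone-positive cells separately, and calculate the Ki67 fraction among SNCG-positive, cone-negative cells.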